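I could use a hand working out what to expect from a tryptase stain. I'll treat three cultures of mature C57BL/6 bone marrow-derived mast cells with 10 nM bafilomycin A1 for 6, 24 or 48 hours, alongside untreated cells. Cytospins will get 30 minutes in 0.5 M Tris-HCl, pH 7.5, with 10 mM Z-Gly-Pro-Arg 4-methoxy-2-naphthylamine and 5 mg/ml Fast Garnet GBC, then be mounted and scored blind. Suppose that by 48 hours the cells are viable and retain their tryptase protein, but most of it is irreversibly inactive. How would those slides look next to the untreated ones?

I'll begin with what makes the colour. Active enzyme releases methoxynaphthylamine, which couples with Fast Garnet to form an insoluble red-brown deposit. Inactive tryptase contributes nothing, however much protein remains. The Tris puts both sets of cytospins at pH 7.5, so I am comparing the enzyme that survived treatment, regardless of the granule's earlier pH, and irreversibly inactivated enzyme cannot recover in that buffer.

Could another trypsin-like protease keep the treated cells dark? The substrate isn't unique to tryptase, but a competing enzyme would have to supply a large share of the normal signal and survive the treatment. Mature mast cells store very large amounts of tryptase, essentially mMCP-6 in C57BL/6 mice, which lack mMCP-7. Their chymases and carboxypeptidase A3 prefer other cleavage sites, and lysosomal cysteine cathepsins are disfavoured at this pH without a reducing agent. I would expect a little residual colour from those sources at most.

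I also wonder about the developing mixture. Fast Garnet can inhibit enzymes and leave a yellowish background, while concentrated Tris may loosen tryptase from its proteoglycan, but both act on treated and untreated slides alike. More relevant is that 30 minutes with abundant substrate could saturate the darkest cells and understate the loss. That could hide a modest decline, but is less likely to hide the loss of most activity across a population whose cells vary in tryptase content. A shorter development would resolve it if everything looked uniformly dark. I would use fresh reagent and an aqueous mountant, since solvents can extract the azo product.

I expect the untreated slides to show strong red-brown granular staining, and the 48-hour slides to show intact, possibly vacuolated cells that are clearly paler, with many weak or negative cells and some residual positive granules. The stain alone would not distinguish this from loss of tryptase protein, which would require an immunostain or blot.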